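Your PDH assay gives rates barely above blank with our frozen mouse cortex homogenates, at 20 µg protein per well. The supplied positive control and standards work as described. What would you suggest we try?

I would try more protein first. Your standards and positive control show that the detection chemistry works, and 20 µg of crude cortex may simply contain too little accessible PDH. Run 20, 50, 100 and 200 µg per well, as far as the protocol allows, and read kinetically for 30 to 60 minutes. Since PDH sits in the mitochondrial matrix, extraction matters too. Use a Dounce homogenizer on ice, follow any detergent step at the specified protein concentration, and avoid spinning at around 10,000 g before lysis, which pellets the mitochondria.

The next possibility is phosphorylation, which switches PDH off and shifts with anesthesia and collection time. Prepare an aliquot without fluoride or chelators and incubate it with PDH phosphatase, about 10 mM magnesium chloride, 0.5 mM calcium chloride and 5 mM dichloroacetate for 20 to 30 minutes at 30 °C. A large increase means the enzyme was intact but inhibited. This measures total activity, so to preserve the activation state instead, homogenize with dichloroacetate and 10 to 25 mM sodium fluoride.

Activity may also have been lost in storage, particularly if the samples were frozen as homogenates or thawed repeatedly. Tissue snap frozen whole, stored at minus 80 °C and homogenized on the day with protease inhibitors holds up better. Avoid RIPA, SDS and prolonged sonication.

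You can separate these on one plate by running the titration, an activated aliquot, a freshly prepared cortex sample and your homogenate spiked with positive control. If only fresh material works, storage is the problem. Poor spike recovery points to buffer interference or competing enzymes, especially lactate dehydrogenase, which consumes NADH when pyruvate is present. For assays run directly on homogenate, subtract a no-substrate well at each load.

If rates stay low, prepare a crude mitochondrial fraction from fresh cortex or use an immunocapture format, as both enrich PDH and reduce interference. Your existing homogenates should still be useful for total and phospho-PDH westerns.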